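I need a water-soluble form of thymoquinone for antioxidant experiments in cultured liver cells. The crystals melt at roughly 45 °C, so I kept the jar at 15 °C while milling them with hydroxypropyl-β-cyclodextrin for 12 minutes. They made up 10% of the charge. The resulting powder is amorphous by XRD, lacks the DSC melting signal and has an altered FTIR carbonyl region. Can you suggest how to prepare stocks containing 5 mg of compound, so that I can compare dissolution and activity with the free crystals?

The usual approach is to accept those three results as proof of a complex and weigh out 50 mg, but this assumes that all the thymoquinone is still there. None of them demonstrates chemical integrity, or even inclusion. Heat and shear at the points of impact can degrade a delicate compound while the jar stays cold. An understrength stock would then make your formulation seem less soluble and less active than it is.

The essential job is to quantify intact thymoquinone. First, extract several samples of freshly milled powder and analyze them by HPLC against a standard, protecting the solutions from light. Treat an unmilled mixture identically to verify your extraction.

Second, calculate the true loading by dividing the thymoquinone found by the sample mass. Its ratio to 0.10, adjusted for water gained or lost, is your recovery.

Third, if the recovery is poor, repeat with a longer extraction and test solvent rinses of the milling parts. Thymoquinone is also volatile, so missing material has not necessarily decomposed.

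Fourth, use powder mass = 5 mg ÷ true loading for each stock, with a new assay for every batch.

Fifth, abandon these milling conditions if the deficit is large. Compensating with more powder exposes the cells to additional cyclodextrin and possible degradants, either of which could affect the readout. Should milling be unavoidable, follow content and crystallinity over time at lower energy, looking for a point where the powder is amorphous and still at full strength.

Sixth, evaluate freeze-drying and spray-drying with the same assay, since either could also lose a volatile compound.

Finally, check after dissolution that the amounts in solution and in the remaining solid total the assayed dose.

A vulnerable compound can lose upward of a third on milling. There is too little evidence to assume that for thymoquinone, so let your own measurement decide.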